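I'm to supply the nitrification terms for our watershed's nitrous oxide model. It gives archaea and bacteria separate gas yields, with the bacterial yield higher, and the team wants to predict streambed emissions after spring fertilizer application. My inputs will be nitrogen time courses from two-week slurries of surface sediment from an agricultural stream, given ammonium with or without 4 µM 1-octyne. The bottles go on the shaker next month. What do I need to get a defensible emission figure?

The prediction rests on the split. If T is total nitrification and a is the archaeal share, gas production is T × [a × Ya + (1 − a) × Yb], where Ya and Yb are the two yields.

It is tempting to set a equal to R, the octyne rate divided by the control rate. But bacteria go on multiplying in surface stream slurries under this dose, replenished or not, and they probably make most of the nitrate that appears. Using R would put too much nitrogen through the low-yield archaeal term, and my emissions would come out low.

So I need to amend the design now. Each sediment gets ammonium with no inhibitor, with 4 µM octyne and with 6 µM acetylene, plus bottles without ammonium. I'll take T and R from nitrate plus nitrite, as ammonium drawdown could shrink T by up to about threefold. The essential request is amoA qPCR for both groups on the first and last days, so that I can see whether bacteria grow with and without octyne. I won't weight the model by gene abundance, because archaea can outnumber bacteria about tenfold in such sediment while probably doing little of the oxidation.

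Should bacteria grow only in the absence of octyne, I can use R for a, noting that comammox is unresolved. Should they grow in neither set, I'll ask for more incubation time.

I expect them to grow under octyne, though. I would then suggest a dose series, without counting on it to find a selective dose, and treat a as lying between zero and R. The modelers will get R labeled as the "octyne-resistant nitrification" fraction, along with two runs: a = R for the low emission figure and a = 0 for the high one.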